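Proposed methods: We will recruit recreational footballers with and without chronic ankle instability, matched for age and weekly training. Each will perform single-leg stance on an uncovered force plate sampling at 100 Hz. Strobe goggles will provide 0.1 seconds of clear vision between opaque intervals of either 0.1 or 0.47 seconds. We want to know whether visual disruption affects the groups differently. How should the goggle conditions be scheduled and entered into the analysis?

Reviewer's comments: Before coding any factor, ask whether its levels differ in just one respect. If they differ in two, a fitted slope has no single meaning, and averaging over levels can dilute an effect that belongs to only one of them.

Extending the opaque interval both removes more vision and slows the alternation. A model that assumes increasing disruption could thus miss a group difference concentrated at the nominally mild setting.

These settings are not ordered doses. On a firm surface, expect healthy players to reach their sway plateau by about 50% occlusion. Expect the injured players to show an equal or smaller increase at the slower setting. Evidence for that reversal is exploratory and its cause is unestablished, so the design should allow either outcome.

1. Enter the settings as two categories, 50% at 5 Hz and 82.5% at 1.75 Hz.
2. Record an eyes-open baseline, and counterbalance the settings within each group so that practice cannot mimic a reversal.
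3. Prespecify total or mediolateral velocity, and calculate its percentage change from baseline.
4. Test the group-by-setting interaction, two-sided, before any pooling.
5. Inspect raw velocities and repeated attempts in each group before describing either setting as harder.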